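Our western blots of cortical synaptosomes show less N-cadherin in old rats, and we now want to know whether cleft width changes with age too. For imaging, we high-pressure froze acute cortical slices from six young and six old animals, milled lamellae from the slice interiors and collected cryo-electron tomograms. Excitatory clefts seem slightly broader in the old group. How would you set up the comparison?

A standard comparison between animals will do. Preparation would be a particular worry if your widths came from homogenized material, where a terminal attached to an open postsynaptic patch can show a cleft roughly 30% too broad. However, your synaptosomes went only into the blots. The tomograms show synapses frozen within tissue, so you need no sealed-terminal control. A spine that runs out of the lamella was cut after vitrification, when its spacing was already fixed.

1. Set exclusion rules for crystalline ice, milling damage and poorly resolved membranes, and apply them without knowing the animal's age.
2. Segment the two membranes across each excitatory contact and calculate their mean separation, defining the edges identically in every volume.
3. Include all acceptable synapses in a mixed model, with age as a fixed effect and rat as a random effect.
4. Plot each animal's mean beside the estimated age difference and its uncertainty.

A consistent increase can be read as an age-related difference in your slices. Whether N-cadherin loss causes it requires another experiment.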